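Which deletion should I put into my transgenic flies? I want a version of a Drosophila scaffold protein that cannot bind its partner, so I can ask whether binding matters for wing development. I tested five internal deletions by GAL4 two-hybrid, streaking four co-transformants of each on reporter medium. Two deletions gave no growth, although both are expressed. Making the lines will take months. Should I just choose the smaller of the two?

Choosing now could give you flies whose scaffold still binds, and normal wings would then persuade you, wrongly, that binding is dispensable. A true interaction may trigger the reporters in only around 5–20% of co-transformants. The chance of missing it is (1 − p)^n, so with one colony in ten responding, four streaks all stay blank about two times in three. Showing expression does not exclude this.

The key repair is to test many colonies one at a time. Don't scrape them together, since that hides the responding fraction and makes real binding look unreliable.

1. Start with the intact scaffold. Take 50–100 colonies from plates without tryptophan and leucine to measure its fraction, p.
2. Dab each onto a numbered position on X-α-Gal medium that also omits histidine and adenine, and onto plasmid-selection medium to check viability.
3. Run just as many colonies of bait with empty prey vector, and prey with empty bait vector.
4. Read all plates together after three to five days. Divide the patches that grow and turn blue by the viable total.
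5. Repeat for the deletions. You need at least ln(0.05)/ln(1 − p) colonies for a 95% chance of one responder. Since your flies depend on a negative, use 100, or more if the formula demands it.
6. Use Fisher's exact test against each control, enlarging borderline samples. If an excess reappears after a new transformation, that deletion still interacts, however many patches stay blank.
7. Describe zero responders as "not detected", with a 95% ceiling of about 3/n.

Then choose a deletion that stays at background while the intact protein clearly exceeds it. Check both by pull-down before injecting, because colony frequency does not measure binding strength. Nobody knows how many protein pairs respond so sparsely, but your intact construct will tell you whether yours does.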